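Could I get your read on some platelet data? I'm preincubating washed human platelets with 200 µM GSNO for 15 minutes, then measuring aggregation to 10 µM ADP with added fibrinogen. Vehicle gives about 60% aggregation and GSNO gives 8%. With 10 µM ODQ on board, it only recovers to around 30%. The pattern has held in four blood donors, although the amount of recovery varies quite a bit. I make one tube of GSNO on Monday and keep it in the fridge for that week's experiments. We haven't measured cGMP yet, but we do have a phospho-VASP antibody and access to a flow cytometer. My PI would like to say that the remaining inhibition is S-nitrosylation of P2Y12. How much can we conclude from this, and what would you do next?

You can conclude that GSNO inhibits aggregation partly through soluble guanylyl cyclase, but you can't yet call the remainder cGMP-independent, let alone assign it to P2Y12. My first suspect is incomplete blockade. ODQ can be overcome by high NO levels, 200 µM GSNO is far more than platelets need, and a little residual cGMP goes a long way. Real cGMP-independent inhibition is also plausible, but it could involve protein disulfide isomerase, integrin αIIbβ3 or other targets.

Start making GSNO fresh each day, keeping it dark on ice and checking it at 335 nm (extinction coefficient about 920 per M per cm). It decomposes in the fridge, so see whether your variable recovery tracks the day of the week. Breakdown products may have effects of their own, though that is uncertain for GSNO in platelets, so check that the ODQ-resistant inhibition persists with fresh stock.

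Next, run 1, 10 and 200 µM GSNO with 0, 10 and 30 µM ODQ, added 15 to 20 minutes beforehand. Include ODQ alone and matched DMSO, and rotate the order, because washed platelets lose ADP responsiveness with time. Take parallel samples for phospho-VASP, ideally Ser239, straight into hot SDS buffer. If phosphorylation stays above baseline with ODQ, your block is probably incomplete. If it returns to baseline while inhibition persists, you have a case for cGMP independence, which I'd confirm with a cGMP immunoassay.

Then use the cytometer to locate the effect, measuring PAC-1 binding and P-selectin with ODQ present. Compare ADP with a submaximal dose of TRAP-6, running the latter with and without cangrelor to block P2Y12. If GSNO still inhibits under full P2Y12 blockade, it has another target. You can also test whether ADP still suppresses PGE1-induced VASP phosphorylation, a fairly direct readout of P2Y12 signalling, provided ODQ has eliminated GSNO's own VASP signal.

If both point to P2Y12, your PI's claim would still need a biotin switch or mass spectrometry, and ideally cysteine mutants in a cell line. For now, I'd write that "inhibition was partially reversed by ODQ."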